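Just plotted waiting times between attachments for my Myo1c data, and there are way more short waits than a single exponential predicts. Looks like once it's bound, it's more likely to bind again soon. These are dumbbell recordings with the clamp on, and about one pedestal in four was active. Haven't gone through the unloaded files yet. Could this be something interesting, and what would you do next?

It could be, but my bet is on event detection or the clamp. Under feedback, covariance can rise briefly while myosin stays bound, giving two events and a false short wait, even with separate entry and exit thresholds. This happens with cardiac myosin and may with Myo1c, so inspect about twenty of the shortest gaps. Before filtering or measuring events, merge across a gap only if it is shorter than twice your covariance window and the motor-bead force doesn't return to baseline, even if the covariance fully recovers. Duration alone would merge real rebindings, and the force test is unreliable near zero load or with slow feedback. Then replot the waits.

If the gaps are real, the clamp may be moving the actin as it relaxes after detachment, bringing favorable sites past the head. Analyze the unloaded files next with the same detection criteria. If the excess disappears, record one pedestal at two or three feedback gains and see whether the short waits track the settling time.

If it persists unloaded, suspect drift carrying actin target zones in and out of reach, or pooling of pedestals with different binding rates. Plot waits in time order for each pedestal, and fit only steady stretches. At your activity, roughly one active pedestal in seven could have multiple motors, so set aside any with staircase events.

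I'd get interested if the excess survives in individual, stable molecules, well above your dead time. Then test whether it depends on the preceding force, since a head pulled off before completing its cycle could rebind quickly.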